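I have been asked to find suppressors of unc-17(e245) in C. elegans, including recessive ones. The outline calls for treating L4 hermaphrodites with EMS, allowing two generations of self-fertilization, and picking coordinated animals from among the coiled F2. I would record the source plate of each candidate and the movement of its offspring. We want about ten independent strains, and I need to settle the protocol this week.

My first thought is whether the parents should be younger. Their age matters when dominant unc-17 suppressors are picked in the F1. There, most fertile candidates from treated young adults fail to transmit, probably because they are mosaics with nonmutant germlines, and the answer is to treat L1 to L3 larvae.

But my first picks are in the F2. An induced mutation that makes one of those worms move well has already passed through an F1 germline. An F1 carrying a suppressor only in its body would contribute no suppressed F2, so it would never put a false candidate on my list. The customary L4 treatment suits this job, and the steps are the ordinary ones.

First, I will grow a well-fed unc-17 population, collect it when it is rich in L4s, and wash the worms in M9.

Second, I will rock them in 0.05 M EMS for 4 hours, wearing gloves, working in the fume hood, and inactivating the waste by our lab procedure.

Third, I will wash them several times, let them recover on food, and divide healthy animals among many numbered plates. I will keep each plate's descendants separate so that I can tell which isolates are independent.

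Fourth, I will let the F1 grow and self-fertilize, moving them to fresh food before they starve.

Fifth, I will search the F2 for coordinated worms and put each on its own plate.

Sixth, I will score their broods. A homozygote should give only suppressed offspring. Where a brood is mixed, I will single several good movers and retain one that breeds true.

Last, I will freeze the strains, counting one per original plate as independent. The outline needs no change, so I will start the cultures and treat at L4.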